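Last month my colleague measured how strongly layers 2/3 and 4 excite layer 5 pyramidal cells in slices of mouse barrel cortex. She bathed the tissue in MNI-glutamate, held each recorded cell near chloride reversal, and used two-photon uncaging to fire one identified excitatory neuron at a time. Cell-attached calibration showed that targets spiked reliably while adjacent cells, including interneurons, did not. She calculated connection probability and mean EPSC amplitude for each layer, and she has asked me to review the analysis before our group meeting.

The thing to consider with an uncaging map is whether the stimulus also fires parvalbumin (PV) interneurons. A broad one-photon flash does. PV cells spike early and appear to keep nearby excitatory cells from firing, so input reads low by an amount that differs between layers. Such experiments call for briefly silencing PV cells with halorhodopsin around each flash.

Here, however, the stimulus reaches a single excitatory neuron, and her calibration shows that it fires while its neighbors do not. There is no accompanying volley of PV spikes to prevent the presynaptic spike. Adding an opsin would cost weeks without correcting anything of consequence, and her usual analysis is right.

She should keep excluding direct glutamate responses and accepting only EPSCs that follow stimulation consistently and more often than spontaneous events would. For each layer, connection probability is the number of connected targets divided by the number tested, and strength is the mean EPSC amplitude among connected targets. With the customary note that slicing cuts some axons, the comparison is ready to present.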